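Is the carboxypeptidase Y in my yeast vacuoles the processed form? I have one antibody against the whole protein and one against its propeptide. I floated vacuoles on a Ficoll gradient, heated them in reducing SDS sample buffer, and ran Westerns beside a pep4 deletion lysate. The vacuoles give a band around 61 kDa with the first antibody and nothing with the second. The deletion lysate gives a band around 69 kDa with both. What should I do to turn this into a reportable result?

The usual reading is that protein seen by a total antibody and missed by a propeptide antibody has been cleaved, and its weakness is that an intact propeptide can be inaccessible in fixed cells. Folding or a binding partner can then make precursor look processed. Your samples, however, were heated in reducing SDS buffer and separated on a gel, so those structures have been disrupted. The usual reading holds, and the smaller size of your band independently supports it.

You can finish the job as a standard Western analysis.

1. Prepare vacuoles from at least three separate cultures. Keep them cold, add protease inhibitors, and denature them promptly to limit proteolysis during handling.
2. Probe the starting lysate and the vacuoles for a vacuolar marker such as Vph1, along with endoplasmic reticulum and cytosolic markers. This documents how clean the fraction is.
3. Run the vacuoles beside a size ladder and the pep4 deletion lysate you already use. That lane marks the precursor's position and shows that the propeptide antibody worked on the day.
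4. Include a few dilutions, and select exposures in which signal rises in proportion to loading.
5. Probe matching membranes with the two antibodies. Identify mature enzyme as the band near 61 kDa that reacts only with the whole-protein antibody.
6. Measure the mature and precursor positions on the whole-protein blot and subtract local background. Calculate the processed percentage as 100 × mature / (mature + precursor). Take both values from that one blot, since different antibodies give different signals for the same amount of protein.
7. Report each preparation's value and the mean. If no precursor band appears, describe it as below detection.

You can then state that the carboxypeptidase Y detected in your vacuole fraction is the processed form.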